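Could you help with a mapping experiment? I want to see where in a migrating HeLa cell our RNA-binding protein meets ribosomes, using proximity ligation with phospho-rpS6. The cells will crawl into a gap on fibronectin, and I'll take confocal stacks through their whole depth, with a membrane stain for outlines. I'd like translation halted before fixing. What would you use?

You might fear missing dots outside the focal plane, but full-depth stacks take care of that. Think instead about the interval when the cells are treated but still alive. Cells adjust quickly to what we do, and we then mistake the adjustment for their habit. Freshly replated MC3T3-E1 bone precursor cells, for instance, show hours of stress signalling that resting cultures lack.

In your case the provocation would be the elongation blocker. A harsh one probably changes the state of translation and can reduce dots, so a region where the protein normally works might look empty. That loss is known for just one protein, and I can't say whether it would be even across the cell.

Don't assume that the firmest block gives the truest map. Emetine and prolonged, strong cycloheximide (200 µg/ml, one hour) can both lose signal while inducing phospho-eIF2α, a marker of stalled initiation. Start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix immediately. Keep it if dot number and distribution match vehicle-treated cells and phospho-eIF2α stays at baseline on a blot. Otherwise, fix without the drug.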